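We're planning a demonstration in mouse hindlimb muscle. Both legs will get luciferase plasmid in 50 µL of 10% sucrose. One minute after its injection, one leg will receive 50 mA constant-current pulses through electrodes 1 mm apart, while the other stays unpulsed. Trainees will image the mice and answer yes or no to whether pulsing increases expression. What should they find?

There is a pause between setting up a favourable condition and exploiting it. If the body reverses that condition meanwhile, the benefit is understated. This does happen with sucrose in muscle. About 40% of the conductance drop is lost in a minute, probably through ion entry and fluid dispersal, and expression is roughly half what immediate pulsing gives.

To mislead your trainees, though, that loss would have to erase the difference between the legs, or they would have to be estimating the best achievable expression. They are only judging pulses against no pulses. Muscle pulsed after a minute still expresses far more than muscle that is merely injected, so the answer stays the same. Run the demonstration as planned, and expect the pulsed leg to be clearly brighter.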